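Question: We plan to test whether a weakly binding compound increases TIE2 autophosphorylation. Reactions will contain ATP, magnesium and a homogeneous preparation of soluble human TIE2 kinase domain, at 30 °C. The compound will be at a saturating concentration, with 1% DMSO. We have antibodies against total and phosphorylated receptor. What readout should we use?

Best answer: Seeking a possibly modest response, you should ask whether the sample mixes responsive and unresponsive populations, because the second would mask the first. In confluent endothelial cells, a weak angiopoietin may activate TIE2 only where cells touch. The remaining receptor probably swamps that signal on a blot, so a negative call there requires imaging phosphorylated relative to total TIE2 at junctions.

That problem needs distinct pools, however, and you have one uniform protein in solution. There are no junctions, and saturation gives every molecule the same exposure to the compound. The average is a fair description of your sample.

Use an ordinary blot. Run compound and matched DMSO reactions, stop them at several times before phosphorylation plateaus, and normalize the phospho signal to total kinase. Keep exposures in the linear range and compare three independent runs.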